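Reading hastily, I'd blame the transgene when an engineered fly larva's muscle responds weakly to single packets of neurotransmitter. But Gal4, the driver used to switch that transgene on, can shrink those responses by itself, through an unknown mechanism. A wild-type comparison misses this, whereas driver-only larvae expose it.

Jellyfish grafts invite a similar error. Cells with a silenced gene are transplanted into an embryo, and the neighbours change orientation. Yet poorly integrated control grafts can turn them too, probably through strain or altered adhesion. In both cases the interesting feature arrives in a package that has effects of its own.

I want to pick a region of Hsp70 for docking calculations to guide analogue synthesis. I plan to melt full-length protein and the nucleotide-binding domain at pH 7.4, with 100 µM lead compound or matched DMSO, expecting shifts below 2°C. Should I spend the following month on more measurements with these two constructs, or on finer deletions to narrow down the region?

My package is a fairly large dose of organic molecule, and DMSO is my wild-type fly or ungrafted embryo. Any loose association, probably with hydrophobic patches, will read as recognition. Finer deletions might just locate the stickiest patch, and I'd design analogues for an imaginary pocket.

I'll stay with the two constructs. Losing a 1–2°C shift along with a domain doesn't establish a site, since detergent can behave identically. Both get 100 µM CHAPS alongside compound, vehicle and ADP. Findings elsewhere are inconsistent, and detergents push melting temperatures down as well as up, so I need my own sign and magnitude.

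Unlike a driver-only fly, CHAPS isn't my agent minus one feature, so it can't settle things alone. I'll also run surface plasmon resonance in twofold dilutions from about 200 µM, and start docking only if binding saturates with believable stoichiometry and the constructs agree.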